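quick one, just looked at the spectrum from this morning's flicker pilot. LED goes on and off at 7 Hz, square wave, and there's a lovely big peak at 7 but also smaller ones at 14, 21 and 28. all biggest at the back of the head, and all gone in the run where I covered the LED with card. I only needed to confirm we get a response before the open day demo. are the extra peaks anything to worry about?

No, those are harmonics, and they're just what you should see. A square wave with equal on and off times already contains odd multiples such as 21 Hz, and the visual system responds nonlinearly, which adds even ones such as 14 and 28. They're biggest at the back of the head and vanish with the LED covered, so you have a visual response and have already done the right check for electrical pickup.

Keep the same settings for the demo, and save this morning's spectrum as a backup. Since 7 Hz flicker can trigger photosensitive seizures, put up a warning, shield the LED from passers-by, and don't use volunteers with a personal or family history of epilepsy.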